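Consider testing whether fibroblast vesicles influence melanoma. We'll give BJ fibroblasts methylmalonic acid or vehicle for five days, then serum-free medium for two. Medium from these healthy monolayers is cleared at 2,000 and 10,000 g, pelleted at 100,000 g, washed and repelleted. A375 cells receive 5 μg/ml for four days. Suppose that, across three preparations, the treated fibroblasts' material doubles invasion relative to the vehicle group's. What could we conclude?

We might wonder whether cell debris, carried down with the vesicles, accounts for the effect. For that, treated cultures would have to shed substantial amounts of active material small enough to escape clearing. Our monolayers are healthy, however, and the 2,000 and 10,000 g spins remove dead cells, apoptotic bodies and most large organelle fragments. Washing also reduces soluble carryover, and both groups are processed and dosed alike. Debris is therefore an unlikely source of a reproducible doubling. We can conclude that methylmalonic acid changes what BJ fibroblasts release, so that their small-vesicle-enriched fraction, microgram for microgram, makes A375 cells about twice as invasive as the vehicle group's fraction does.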